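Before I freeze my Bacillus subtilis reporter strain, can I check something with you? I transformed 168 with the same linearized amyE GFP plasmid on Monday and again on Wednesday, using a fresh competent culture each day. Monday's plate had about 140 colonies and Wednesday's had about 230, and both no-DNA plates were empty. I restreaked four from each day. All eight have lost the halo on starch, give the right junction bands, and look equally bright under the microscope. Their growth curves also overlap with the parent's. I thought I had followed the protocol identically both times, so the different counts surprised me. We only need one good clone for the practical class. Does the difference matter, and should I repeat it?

The difference doesn't matter, and there is no need to repeat anything. Competence in B. subtilis peaks over a fairly short window, so small changes in culture density, aeration or timing easily shift the yield severalfold. Counts of 140 and 230 from separate cultures are good agreement.

What matters is the quality of the clones. Your empty controls show that selection worked, the lost halo and junction bands support the intended double crossover at amyE, and all eight have consistent fluorescence and normal growth.

Pick one for the class and freeze a second from the other day as a backup. Grow each from a single colony in LB to mid or late exponential phase, add glycerol to 15 to 20%, and store a couple of vials at −80 °C. The insertion is stable without antibiotic.

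Streak from the freezer a day or two before the practical, since B. subtilis survives poorly on refrigerated plates. Bring the 168 parent along too, so that students can compare the GFP signal with autofluorescence.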